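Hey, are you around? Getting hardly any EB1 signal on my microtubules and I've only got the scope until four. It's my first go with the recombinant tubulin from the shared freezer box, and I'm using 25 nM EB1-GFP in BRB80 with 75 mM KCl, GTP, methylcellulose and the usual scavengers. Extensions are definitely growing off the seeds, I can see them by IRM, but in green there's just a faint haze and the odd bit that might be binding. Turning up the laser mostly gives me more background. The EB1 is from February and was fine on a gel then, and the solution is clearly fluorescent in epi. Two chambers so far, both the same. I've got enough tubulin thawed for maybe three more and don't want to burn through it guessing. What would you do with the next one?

I'd leave out the KCl and raise EB1-GFP to about 100 nM, keeping the tubulin concentration the same. My best bet is weak binding, since BRB80 plus 75 mM KCl is quite salty for only 25 nM EB1. Spin the EB1 hard for five minutes in the cold first to remove aggregates.

Before mixing, check exactly what the tubulin tube says, or ask its owner. A shared box may hold mutants, and those affecting hydrolysis or lattice conformation can give uniform, patchy or weak EB binding instead of comets. Also spend two minutes on your current chamber. Focus by IRM, then adjust the green TIRF angle until the solution haze drops away, since poor TIRF can hide comets. Take a one-minute movie at one frame per second with 100 to 200 ms exposures and make a kymograph, which shows faint tip tracking better than the live view.

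If you have brain tubulin handy, run the new mix with that first, at about 15 µM, as it costs none of your three chambers. Comets there but not on the recombinant point to the tubulin, and the weak binding could be real. No comets there either points to the EB1 or optics, so borrow an EB prep that worked recently. A good gel and bright GFP don't prove that it still binds.

If the new recombinant chamber gives comets, take your data. If the whole lattice lights up, try 50 nM EB1 with 30 to 50 mM KCl. If the tips stay dim and growth is slow, make sure the chamber is at 30 to 35 °C and raise the tubulin by about half, because slow growth makes small comets.

When you finish with a chamber, flush it with warm buffer while watching by IRM. Normal extensions should collapse within a minute or so. If they stay put, you probably have a hydrolysis-deficient or otherwise stabilised tubulin, so identify it before using the rest.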